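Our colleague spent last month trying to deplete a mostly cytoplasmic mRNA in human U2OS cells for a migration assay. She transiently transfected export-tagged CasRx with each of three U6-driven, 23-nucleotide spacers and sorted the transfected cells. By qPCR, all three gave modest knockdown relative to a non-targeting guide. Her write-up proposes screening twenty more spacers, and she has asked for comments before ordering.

Screening more spacers is the customary response, but every candidate would share the same handicap. U6 leaves most guide RNA in the nucleus, and tagging CasRx for export does not solve that.

I recommend first recloning the existing three so that they are capped and exported. Each construct needs the human U1 promoter of about 400 bp, an initiating adenosine, the direct repeat and then the 23-nucleotide spacer. These are followed by the native downstream segment of about ten nucleotides and the U1 3′ box, which serves instead of the U6 terminator. No snRNA body should remain, including stem-loop 4 and the Sm site, a signal for nuclear return.

As a secondary change, she should try untagged CasRx, which tends to outperform the export-tagged form. It must lack nuclear localisation signals.

Holding the protein constant, she can then measure each spacer in both cassettes against cassette-matched non-targeting controls. The benefit is known mainly from reporters, so this will show what it is worth for her endogenous transcript.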